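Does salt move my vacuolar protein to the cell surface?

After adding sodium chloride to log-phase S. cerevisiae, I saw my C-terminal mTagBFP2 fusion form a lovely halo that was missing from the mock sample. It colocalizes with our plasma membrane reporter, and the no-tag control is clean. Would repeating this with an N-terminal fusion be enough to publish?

Best answer: No, because switching ends keeps mTagBFP2, which may itself be responsible. Many of its fusions in budding yeast show an artificial halo on some days and none on others. Such halos pass both of your controls.

Make the same construct with GFP instead. Put both strains through salt and mock treatment side by side on three or more days, and tally each day's halo fraction. Claim movement only if salt repeatedly produces green halos too. Yours could be real, but halos seen only in blue probably come from the tag.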